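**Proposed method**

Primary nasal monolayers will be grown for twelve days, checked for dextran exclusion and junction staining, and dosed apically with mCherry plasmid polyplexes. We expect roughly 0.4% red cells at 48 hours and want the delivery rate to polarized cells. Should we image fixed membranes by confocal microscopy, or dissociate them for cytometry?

**Reviewer's comments**

Cytometry infers membership from being recovered together, which lets attached material pass as incorporated. Loose pigment, for instance, purifies with photosynthetic complexes and is mistaken for built-in pigment. Here the passengers would be unpolarized cells atop the sheet, which neither quality check detects. They could inflate your rate, so choose imaging.

1. Stain nuclei, ZO-1 and E-cadherin, and mount with a spacer.
2. Collect full-height stacks at steps of 1 µm or less. Do not score only the uppermost cells.
3. In orthogonal views, tally positives within the junctional belt separately from those above it. Divide integrated positives by all integrated cells.
4. Since the sheet may expel transfected cells, examine undosed inserts, earlier times and apical washes before labelling overlying positives artifacts.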